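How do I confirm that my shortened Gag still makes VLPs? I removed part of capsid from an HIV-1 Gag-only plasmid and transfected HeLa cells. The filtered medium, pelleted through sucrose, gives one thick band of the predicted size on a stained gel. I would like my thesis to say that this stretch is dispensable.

Most people would run a western next, but that only identifies the protein. Assembly-defective Gag can give a thick pellet band without forming particles, possibly by leaving on membrane fragments. How often is unknown.

Fix producer cells at about 48 hours for thin-section electron microscopy, alongside full-length and empty-vector controls. Look for spherical buds and free shells roughly 100 nm wide. If you see only dense membrane patches, suspect defective assembly and image the pellet too. Until you have seen particles, claim only that the mutant releases pelletable Gag.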